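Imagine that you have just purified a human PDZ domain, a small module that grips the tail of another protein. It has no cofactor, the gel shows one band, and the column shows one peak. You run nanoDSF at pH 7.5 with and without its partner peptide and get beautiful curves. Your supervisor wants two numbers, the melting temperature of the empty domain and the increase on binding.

Now, how do you know that the domain is empty? You know what you pipetted, but it has also met salts, glassware and columns. Its surface histidines, carboxylates and amino terminus can collect metal such as zinc along the way. If that metal favours the folded state, the melting temperature, Tm, goes up, and your curve looks just as beautiful. Saying "it isn't a metalloprotein" gives you no protection.

So you compare untreated material with material stripped by Chelex, a chelating resin. Split your stock and leave half alone. Wash the resin and equilibrate it in assay buffer until the pH stops drifting, because it comes alkaline. Then give the protein, the buffer and the peptide each their own hour of gentle mixing with about 50 milligrams of resin per millilitre. Please remember the peptide, or you may put metal straight back and call its effect binding.

Take the resin out, work in metal-free plastic, and measure pH and protein concentration again. You now melt four conditions: treated and untreated, each with and without peptide. Run triplicates at the same concentration and ramp rate, and repeat at any other pH you intend to publish.

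Untreated Tm minus treated Tm tells you what the treatment did. Treated Tm with peptide minus treated Tm alone gives your binding shift.

Suppose that first difference is well beyond your scatter. Might you simply have damaged the protein? Add back about one equivalent of the suspected metal and see whether Tm climbs. Check too that about one millimolar EDTA mimics the resin, and that stripping twice does no more than stripping once. ICP-MS can identify the element.

Give your supervisor the treated numbers and say how you got them. We don't know how common or large this error is, and if neither chelator changes anything, exchangeable metal probably doesn't matter. Finally, remember that organic ligands survive this procedure, and that a true metalloprotein is no longer native once stripped.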